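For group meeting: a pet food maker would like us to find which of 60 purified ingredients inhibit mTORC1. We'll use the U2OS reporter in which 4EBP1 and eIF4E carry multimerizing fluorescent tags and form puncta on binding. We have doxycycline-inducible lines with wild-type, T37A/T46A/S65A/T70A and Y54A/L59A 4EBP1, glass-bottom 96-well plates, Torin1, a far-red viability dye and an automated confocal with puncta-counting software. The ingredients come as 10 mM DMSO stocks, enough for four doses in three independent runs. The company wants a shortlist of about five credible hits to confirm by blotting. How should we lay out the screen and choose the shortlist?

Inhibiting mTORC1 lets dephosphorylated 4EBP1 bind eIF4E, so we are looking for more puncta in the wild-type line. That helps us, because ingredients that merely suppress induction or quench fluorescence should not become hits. Before either mutant can disqualify a hit, we need to ask whether a real inhibitor would leave it unchanged. The four-alanine line looks independent of mTORC1 on paper, yet it can still gain puncta under Torin1. That comes from limited experimental data on this reporter and could not be read from its sequence. Results differ between laboratories, so we will first compare vehicle with 50 nM Torin1 in all three lines at matched expression, following them for about 12 hours to choose an exposure time.

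We will then screen wild-type cells at 1, 3, 10 and 30 µM in 0.3% DMSO over three runs, with vehicle and Torin1 wells setting the scale on every plate. Matching Y54A/L59A plates will reveal spots that do not require binding, such as precipitates. A rise in the four-alanine line will not count against any ingredient. Up to five with reproducible, dose-related increases in live wild-type cells and none in Y54A/L59A will go to phospho-S6K and phospho-4EBP1 blots.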